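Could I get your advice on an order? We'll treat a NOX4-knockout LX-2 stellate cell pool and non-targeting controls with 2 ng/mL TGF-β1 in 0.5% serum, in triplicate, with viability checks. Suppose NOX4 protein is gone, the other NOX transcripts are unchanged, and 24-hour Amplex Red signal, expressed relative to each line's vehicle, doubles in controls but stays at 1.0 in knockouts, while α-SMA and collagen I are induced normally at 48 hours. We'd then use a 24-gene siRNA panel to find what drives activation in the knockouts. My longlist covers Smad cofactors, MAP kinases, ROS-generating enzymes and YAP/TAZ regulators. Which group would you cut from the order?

The ROS-generating enzymes are the tempting cut, since the peroxide response disappears while activation carries on. That depends on what the knockouts' 1.0 represents.

Residual NOX4 in an edited pool doesn't worry me much, because the protein is gone and so is the inducible signal. Cell loss in 0.5% serum could flatten the reading, but your viability checks and normal α-SMA and collagen induction argue against it. Amplex Red also sees only peroxide that reaches the medium, so it could miss a brief or local intracellular burst. That possibility would remain after almost any bulk measurement, though, and alone it wouldn't earn scarce places on a 24-gene panel.

The normalisation matters more. Dividing each line by its own vehicle gives 1.0 if the knockouts make little peroxide in either condition, and also if they make a lot in both. Controls might go from 100 to 200 units while knockouts sit at 200 throughout, having adapted during selection and expansion, though labs differ on whether NOX4 loss raises basal peroxide. In that case TGF-β1 could be acting with all the oxidant it needs already present. Unchanged NOX transcripts don't exclude this, since mitochondrial output, oxidase assembly and peroxide clearance can all shift without them. You would then be discarding a group with a real claim to explain the result.

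You will already have the numbers to settle it. Before ordering, compare blank-subtracted signals per viable cell across both lines, using wells read together. If the knockouts sit at or below the control vehicle level, cut the ROS enzymes and keep the Smad cofactors, MAP kinases and YAP/TAZ regulators. If they sit near the stimulated controls, keep the ROS group and drop the MAP kinases, which are partly redundant and easier to test with inhibitors. I think a low baseline is the likelier finding, so expect to cut the ROS enzymes, but let that ten-minute comparison release the order.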